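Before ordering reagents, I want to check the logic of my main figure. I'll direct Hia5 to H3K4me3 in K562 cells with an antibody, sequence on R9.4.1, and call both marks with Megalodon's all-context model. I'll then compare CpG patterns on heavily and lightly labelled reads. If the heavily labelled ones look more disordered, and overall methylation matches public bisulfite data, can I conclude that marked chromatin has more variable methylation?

I could mistake caller errors for biological disorder. Hia5's 6mA, added in vitro, pushes this model's single-read CpG calls almost to chance, so my heavily labelled reads are the ones most at risk. Matching bisulfite wouldn't protect me, because averages can look good despite wrong individual calls.

Nanopolish and nanoHiMe suffer only slightly. I'll use nanoHiMe, accepting log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated. I'll claim extra variability only if it exceeds what Hia5 alone adds to amplicons with and without M.SssI treatment.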